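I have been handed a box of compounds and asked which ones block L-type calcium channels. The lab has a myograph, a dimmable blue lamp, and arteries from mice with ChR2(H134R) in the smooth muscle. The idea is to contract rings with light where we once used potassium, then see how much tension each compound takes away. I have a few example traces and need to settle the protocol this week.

I am tempted by the biggest contraction, but would even a perfect blocker prevent it? Under strong light it would barely dent it, since ChR2 apparently supplies calcium on its own. I would be pushing the cells alkaline as well, and opsin-free controls would expose neither problem. So I need tension against intensity twice, first without drug and then with 1 µM nifedipine. I will work below the point where inhibition slips under 95% and live with the smaller signal. I won't pass 0.1 mW/mm² without confirming that cell pH stays stable.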